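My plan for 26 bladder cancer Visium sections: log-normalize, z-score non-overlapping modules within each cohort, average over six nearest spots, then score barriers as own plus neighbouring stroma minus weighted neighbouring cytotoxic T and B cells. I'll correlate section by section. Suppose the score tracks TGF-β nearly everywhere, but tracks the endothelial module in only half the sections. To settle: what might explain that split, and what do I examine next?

Visium spots mix several cells and sit on a hexagonal grid 100 μm apart, so six neighbours are simply the first ring. Could that choice create the split? Smoothing followed by neighbour scoring reaches about 200 μm, a sensible scale for stromal bands, and is identical in every section. Another ring would shift correlation strengths but is unlikely to reorder the sections substantially.

The likelier explanation is tissue composition. TGF-β activity accompanies activated fibroblasts almost everywhere, whereas vascularity varies. Vessels running through lymphocyte-poor stroma will track the score. Poorly vascularized scar will weaken the association, as will vessels within lymphoid aggregates, where the immune term lowers the score. Sections with few endothelial counts will also correlate weakly.

Next I'll plot all 26 coefficients to see whether there are two groups or a continuum, and compare them with cohort, depth and endothelial variance. Then I'll correlate the endothelial module with the stromal and immune terms separately and inspect the H&E. Weak stromal coupling would suggest vessel-poor fibrosis, while coupling to both terms would indicate cancellation.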